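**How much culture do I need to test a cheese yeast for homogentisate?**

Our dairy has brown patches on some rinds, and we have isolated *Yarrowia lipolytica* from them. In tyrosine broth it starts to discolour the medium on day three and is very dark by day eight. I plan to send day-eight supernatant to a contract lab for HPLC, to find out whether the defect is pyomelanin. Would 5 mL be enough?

**Best answer**

That is plenty, but collect it when the broth first discolours. Homogentisate can be nearly exhausted while the colour is still deepening, so a blank on day eight would not exclude pyomelanin.

Spin out the cells, add 100 µL of glacial acetic acid per mL, spin again and ship it frozen.

The narrow window is known mainly from *Aeromonas*, where half a day can lose most of the signal. Your yeast may differ, so also send samples taken every 12 h or less from day two to day four.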